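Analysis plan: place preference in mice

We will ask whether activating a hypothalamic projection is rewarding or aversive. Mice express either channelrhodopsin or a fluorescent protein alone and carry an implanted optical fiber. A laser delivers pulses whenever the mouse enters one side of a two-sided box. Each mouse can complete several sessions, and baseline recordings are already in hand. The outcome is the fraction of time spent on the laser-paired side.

Valence will be assessed across laser powers, because an activation effect can disappear or reverse as light increases. Testing only the maximum could label a projection neutral or aversive even though mice seek weaker stimulation.

1. Both groups will receive 1, 5, 20 and 100 percent of the highest safe power, in counterbalanced sessions. Pulse frequency, duty cycle and session length will stay fixed. We will measure fiber output and estimate irradiance at the target.
2. At each power, the effect will be the opsin group's mean minus the control mean, with a 98.75 percent confidence interval to allow for four comparisons.
3. A mixed model including session order and a random intercept for mouse will test the group-by-power interaction. Significance at just one power will not count as evidence that powers differ.
4. We will examine locomotion, since an immobilized mouse can appear to prefer a side.
5. Effects will be replicated in a new cohort. If only the dimmest setting works, we will extend the series downward.

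Evidence for such reversals is limited and may not carry over to this projection. We will report every power and attach the stimulation conditions to any valence claim.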